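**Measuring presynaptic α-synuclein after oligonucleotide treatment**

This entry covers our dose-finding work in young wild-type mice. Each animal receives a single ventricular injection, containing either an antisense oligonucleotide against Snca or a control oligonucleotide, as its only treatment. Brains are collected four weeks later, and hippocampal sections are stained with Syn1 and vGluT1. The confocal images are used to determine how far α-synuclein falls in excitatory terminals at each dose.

Fainter Syn1 staining is ambiguous when α-synuclein is aggregating, as it is after fibril seeding. The epitope, residues 91–99, borders the fibril core and may become hidden, so such tissue calls for confirmation with a C-terminal antibody. These are young wild-type mice given only an oligonucleotide that reduces synthesis. Nothing is driving aggregation, and the usual measurement with Syn1 alone is appropriate.

1. Stain all dose groups together and image with identical, nonsaturating settings. Differences in processing would otherwise be confused with an effect of dose.
2. Include a negative control, preferably knockout tissue. This shows how much signal is nonspecific, which matters most at doses that leave little protein.
3. Outline terminals using only vGluT1. Outlining them on Syn1 would discard the most depleted terminals and understate the knockdown.
4. Count terminals per unit area. This distinguishes a loss of protein from a loss of the terminals themselves.
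5. Measure Syn1 intensity within each outline and subtract background. Uncorrected background makes the percentage reduction look too small.
6. Set the positivity threshold from the negative control and apply it to every group. A shared cutoff keeps positive fractions comparable.
7. Average the measurements within each mouse. The animal received the treatment, so it is the replicate.
8. For each dose, calculate percent loss as 100 × (1 − treated mean / control mean). Present this first, because it does not depend on a positivity cutoff.
9. Report the positive fraction, and recalculate it at slightly higher and lower thresholds. Partial knockdown can move terminals below the line while they still hold protein.

Read a fall in intensity with stable terminal density as a reduction in presynaptic α-synuclein, and use it to choose the dose.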